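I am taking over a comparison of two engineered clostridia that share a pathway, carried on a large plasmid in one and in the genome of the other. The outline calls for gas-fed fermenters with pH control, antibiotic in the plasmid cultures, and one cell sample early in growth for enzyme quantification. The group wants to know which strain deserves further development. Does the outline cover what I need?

The lone early sample is my main concern. With Hex#15 in *Clostridium ljungdahlii* on CO2/H2, at one integration site, nearly equal starting totals can become an almost threefold difference by stationary phase. Our pair may behave differently, but I need to look before calling a tie.

So I'll find each strain's plateau with a pilot, then collect cells twice, once in early exponential growth and once as that strain turns stationary. That could mean different harvest days for the two.

Dosing only one strain would also muddy the comparison. Provided both are resistant, my parallel triplicates will share the same antibiotic exposure, along with gas supply and pH regime.

I'll measure enzymes against peptide standards per microgram of soluble protein, sum them by pathway and operon, and divide late values by early ones. A ratio well below one will send me looking for plasmid loss or deletions, though such a culture can still produce well.

I'll let every run continue until product stops rising, and recommend the strain with the best final titer.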